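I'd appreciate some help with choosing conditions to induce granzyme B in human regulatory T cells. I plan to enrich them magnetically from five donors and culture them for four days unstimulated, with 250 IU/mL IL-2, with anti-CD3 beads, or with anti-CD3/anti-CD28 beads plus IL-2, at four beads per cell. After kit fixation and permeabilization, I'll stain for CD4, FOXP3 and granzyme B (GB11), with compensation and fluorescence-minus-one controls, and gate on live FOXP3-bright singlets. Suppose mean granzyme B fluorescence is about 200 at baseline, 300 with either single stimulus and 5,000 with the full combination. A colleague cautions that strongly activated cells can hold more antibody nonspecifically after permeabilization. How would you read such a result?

I start with what the detector sees: specifically bound GB11, nonspecifically retained antibody, autofluorescence and spillover. Activated blasts are larger and contain more protein, so the colleague's mechanism is real. Fluorescence-minus-one controls cover autofluorescence and spillover, but they cannot measure retention of an antibody that was left out.

What would I see if no granzyme B were induced? I'd expect a modest shift that follows cell size, roughly two- or threefold, taking 200 to perhaps 400–600. Reaching 5,000 requires a 25-fold rise, even if the whole baseline is background. That is implausible for a titrated, well-established monoclonal in live singlets. A matched isotype or unlabelled GB11 block on stimulated cells could refine the background, but I wouldn't expect it to change the reading.

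I also wonder whose granzyme B it is, since magnetic enrichment leaves some conventional T cells that can acquire FOXP3. If they made up 5% of the FOXP3-bright gate, they would need to average nearly 100,000 units to explain the mean. That would appear as an obvious, extremely bright minority on plots already being collected, and it seems an unlikely explanation for the whole rise.

I would read this as real, strong granzyme B induction and choose anti-CD3/anti-CD28 beads plus IL-2, reporting the percentage positive alongside the mean. The shift to 300 with either single stimulus means little or no induction, since background could explain that much. These conditions identify a combination that works, although they don't show whether CD28 and IL-2 are each required.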